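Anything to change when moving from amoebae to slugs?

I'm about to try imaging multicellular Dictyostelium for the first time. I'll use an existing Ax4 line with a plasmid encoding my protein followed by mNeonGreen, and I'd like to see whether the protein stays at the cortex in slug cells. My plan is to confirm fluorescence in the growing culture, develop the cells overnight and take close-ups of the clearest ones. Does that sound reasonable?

Survey whole slugs before you take any close-ups. Photograph about ten, along with growing cells, using one set of acquisition settings, and subtract the background you get from untransformed Ax4.

The reason is that a plasmid fusion ending in mNeonGreen can work nicely in growing Ax4 and then lose most of its signal by the time slugs form. The few cells still glowing may have a perfectly good cortical outline, so picking the clearest ones would hide the loss. Findings are mixed across labs, which makes it worth looking at your own line before you reclone anything.

If fluorescence holds up throughout the slugs and localizes properly, carry on with it. If it doesn't, swap in Achilles in the same vector. You can use the same 488 nm excitation and 525/50 filter. Provided your protein accepts an N-terminal tag, you can also test whether moving mNeonGreen to the front helps. Repeat the survey, and take your close-ups with the version that stays bright and correctly localized.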